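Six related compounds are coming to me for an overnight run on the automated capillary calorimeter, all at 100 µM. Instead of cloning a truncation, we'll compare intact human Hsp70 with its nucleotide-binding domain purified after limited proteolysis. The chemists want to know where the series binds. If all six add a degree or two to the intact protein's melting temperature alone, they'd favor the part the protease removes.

Six matching patterns wouldn't settle this, because the detergent CHAPS also stabilizes intact Hsopropriately little, by 1–2°C, without shifting that domain. Since experience differs across labs, I'll load my own 100 µM CHAPS wells for both protein forms and compare everything with vehicle. Compounds that resemble CHAPS stay in the series with no location attached. If CHAPS is flat or lowers the melting temperature, the removed part remains a candidate. In either event, I'll ask for saturable, domain-dependent binding or a structure before giving the chemists a site.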